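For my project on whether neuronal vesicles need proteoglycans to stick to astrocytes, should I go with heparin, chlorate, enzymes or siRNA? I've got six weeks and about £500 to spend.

Go with enzymes, which test the astrocyte surface most directly within your budget. Try heparinase III at 10 mIU/ml and chondroitinase ABC at 0.1 U/ml, separately, for an hour at 37°C, then wash and bind vesicles at 4°C. Include mock digests and verify by staining. Heparan sulfate helps attachment in some systems and hinders it in others, so check yours in a pilot digest, leaving detection headroom for a several-fold rise. Get quotes and borrow antibodies, prioritizing heparinase if money is tight.

- Add heparin at 1 to 100 µg/ml as cheap support, though inhibition alone doesn't prove proteoglycans are needed.
- Use chlorate at 30 mM for 48 hours, with a sodium chloride control, as a fallback or to test sulfation.
- Save siRNA for identifying a core protein later, since optimization could consume all six weeks.

Allow two weeks for setup, three for repeats and one spare.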